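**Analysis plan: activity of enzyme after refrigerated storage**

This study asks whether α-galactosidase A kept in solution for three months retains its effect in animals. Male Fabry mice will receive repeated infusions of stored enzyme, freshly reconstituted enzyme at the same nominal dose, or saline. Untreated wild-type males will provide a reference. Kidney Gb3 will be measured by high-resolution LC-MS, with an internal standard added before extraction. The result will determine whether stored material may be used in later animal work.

**Primary endpoint.** The comparison will rest on summed non-hydroxylated Gb3. Kidney also stores mono- and di-hydroxylated Gb3, which infused enzyme leaves almost untouched. Including them pulls the treatment ratio toward one and could allow degraded material to pass. For illustration, with 50 resistant units, responsive residues of 12 and 4 units give totals of 62 and 54. A threefold gap would appear as about 15%.

**Acquisition.** Protonated ions will be recorded over m/z 750–1600 and extracted at 2 ppm. The search will cover acyl chains from C16 to C26, saturated and unsaturated, with zero, one or two extra hydroxyls. Ordinary d18:1/16:0 Gb3, of neutral mass 1023.67, belongs to the zero class, and each extra hydroxyl adds 15.9949 Da.

**Processing.** The species list and structural classes will be locked using pooled saline and treated extracts before any group comparison. Each species will be quantified against the internal standard and normalized to protein. Three class sums will be calculated for every animal.

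**Statistics.** We will estimate the stored/fresh ratio of geometric means for the primary endpoint. Stored enzyme will be accepted only if the confidence interval lies within a margin agreed before dosing. Percent remaining, 100 × treated/saline, will be tabulated for each class and the total. Hydroxylated Gb3 will be described as continuing storage.

**Checks.** We will confirm that both hydroxylated classes remain near saline levels and report any decrease. Species will also be regrouped by chain length and unsaturation to test whether hydroxylation best explains the response. If both enzymes reach the wild-type baseline, the comparison will require a lower dose.

**Limitations.** Evidence for the resistant pool is limited and comes from short treatment of male mice. The expected gain in discrimination rests on arithmetic, so the ratio of totals will be shown beside the primary result.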